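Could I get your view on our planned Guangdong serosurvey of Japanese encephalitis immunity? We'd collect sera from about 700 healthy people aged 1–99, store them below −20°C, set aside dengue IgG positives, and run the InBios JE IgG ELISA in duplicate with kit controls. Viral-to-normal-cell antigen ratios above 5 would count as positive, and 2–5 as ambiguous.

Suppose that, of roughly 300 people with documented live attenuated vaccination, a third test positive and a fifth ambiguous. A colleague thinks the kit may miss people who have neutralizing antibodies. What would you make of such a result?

That would be about 100 positives, 60 ambiguous and 140 negatives among people we know were vaccinated. The live vaccine induces neutralizing antibody in the large majority of recipients, so a third is strikingly low. Even counting every ambiguous serum only brings us to about 53%.

Could it be real waning? Some of it could, particularly in people vaccinated many years ago. But waning also brings titres into the range where the two kinds of assay are most likely to disagree. The accepted correlate of protection is a plaque reduction neutralization titre of at least 1:10, which takes very little antibody. The ELISA measures binding to a recombinant antigen in diluted serum, against a fixed cut-off that isn't calibrated to that threshold. Vaccination generally gives lower antibody levels than natural infection, so a protected vaccinee could easily have a ratio below 5, or even below 2. Having a fifth in the ambiguous band fits with many weak responses sitting near the cut-off.

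Would our controls reveal that? Duplicates and kit controls show that the plate ran properly, but a weak serum would simply be missed twice. Setting aside dengue positives reduces false positives and does nothing for false negatives. The error would therefore push our estimate down, possibly by tens of percentage points, and could make vaccinated children look less protected than naturally infected adults.

We can't separate missed antibody from lost antibody with the ELISA alone. I'd run neutralization tests on a random sample from each band, perhaps 50 negatives, 30 ambiguous and 30 positives, spread across ages and time since vaccination, then weight the results back. Unvaccinated participants need a similar check before we correct the population figure.

I'd report the third as ELISA IgG seropositivity and treat it as a probable substantial underestimate of immunity, with any conclusion about vaccine failure or boosters waiting for the neutralization results.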